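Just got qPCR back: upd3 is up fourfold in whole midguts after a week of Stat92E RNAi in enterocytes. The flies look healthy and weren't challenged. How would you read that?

I'd read it as probably real, most likely reflecting mild epithelial stress. Enterocytes release upd3 when stressed, and losing STAT could impair their upkeep or control of gut bacteria, even in healthy-looking flies. Lost feedback is also possible, since the pathway restrains upd in the wing disc, but that may not hold for upd3 in the gut, and qPCR alone can't show it. Stem cells and visceral muscle still have STAT, so they may now be signaling more.

I'd count phospho-histone H3 positive cells and image STAT-GFP, since whole-gut Socs36E could hide opposing changes. Increased puc or cleaved Dcp-1 would support stress, while a rise that disappears on antibiotics would implicate bacteria. An early rise without either would favor feedback.

Confirm with a second hairpin and two reference genes, using driver controls matched for age, sex and temperature. Flip vials every two days, because bacterial buildup alone raises upd3.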